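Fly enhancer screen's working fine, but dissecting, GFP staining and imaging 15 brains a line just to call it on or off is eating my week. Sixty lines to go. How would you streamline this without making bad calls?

I'd drop the staining for the first pass and score native GFP in five brains per line. Fix for 20 minutes in 4% formaldehyde, wash, mount several lines per slide, and score on widefield.

- Call a line on when at least four brains share a pattern absent from the enhancerless control.
- Stain five brains from each dark or ambiguous line before calling it off, since weak expression is what you'd miss. Keep spare fixed brains from the same dissection.
- If you're targeting one cell type, add an independent marker to that stain (Dachshund for Kenyon cells), since lost or altered cells can also look dark. If it's missing there too, call the line inconclusive.
- Include a weak positive and the enhancerless control in each batch, and save the confocal for hits.

First, check the shortcut blind on a few known lines, including your faintest. If most need antibody anyway, stain five brains per line from the outset, batched in mesh baskets.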